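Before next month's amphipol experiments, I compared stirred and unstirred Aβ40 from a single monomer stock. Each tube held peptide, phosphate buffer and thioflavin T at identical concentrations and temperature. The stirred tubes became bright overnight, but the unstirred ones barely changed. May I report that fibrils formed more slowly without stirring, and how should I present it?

Thioflavin T brightness reflects both fibril mass and the dye's access to fibrils. Non-ionic amphipol added to Aβ42 monomer can hide abundant fibrils, possibly by coating them, while detergent-formed oligomers trapped in it stay dim and fibril-free. Distinguishing those outcomes takes imaging. Your tubes contain no polymer or other additive to block the dye, so the usual reading holds. Subtract the dye blank, plot all replicates on one scale, and report slower fibril formation without stirring over the period observed.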